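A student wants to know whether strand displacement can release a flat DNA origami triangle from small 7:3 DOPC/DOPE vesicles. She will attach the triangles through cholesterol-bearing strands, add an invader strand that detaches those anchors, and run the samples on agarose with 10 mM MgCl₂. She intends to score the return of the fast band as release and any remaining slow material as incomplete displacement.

1. Run anchor-free triangles with and without vesicles in her usual buffer first. Why?

With Mg²⁺ present, origami can cling to these vesicles unanchored, so successful displacement could look incomplete.

2. Will that necessarily happen to her?

It may not. The evidence is qualitative and labs get different results, so her own control decides.

3. What follows from that control?

If it stays put, she keeps her buffer. If it shifts, she removes Mg²⁺ throughout, puts 500 mM NaCl in the samples, and scores release only after confirming intact triangles and an unshifted control.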